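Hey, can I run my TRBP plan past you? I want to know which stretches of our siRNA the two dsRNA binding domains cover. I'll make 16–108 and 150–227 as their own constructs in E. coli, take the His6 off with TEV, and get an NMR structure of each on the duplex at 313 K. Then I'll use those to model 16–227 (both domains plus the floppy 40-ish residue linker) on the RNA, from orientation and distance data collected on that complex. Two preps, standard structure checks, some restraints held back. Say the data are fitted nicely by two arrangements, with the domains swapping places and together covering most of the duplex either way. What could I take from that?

The first question is whether domains solved separately are valid building blocks for the linked protein. To mislead at the level of RNA coverage, linkage would have to alter a fold or its binding surface substantially. These domains are compact, independently folding units, and a flexible linker of about 40 residues transmits little strain. Both structures are also determined on the RNA, so changes caused by binding are already included. Small differences at the termini are likely, but would hardly move a footprint. Overlaying the fragment spectra on those of bound 16–227 would check this with data largely in hand.

A fragment could still choose a different site when it has the duplex to itself. However, the fragments supply only the folds and local binding geometry, while placement comes from measurements on the two-domain complex, where any competition between domains is present.

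The other concern is that two arrangements can fit better than one simply by adding freedom. Orientation data alone are ambiguous on a nearly symmetric helix, but distances to assigned RNA positions constrain the register, and withheld restraints test for overfitting. Provided that the pair predicts those restraints better than either arrangement alone, this concern is small. Swapping is also physically reasonable, since these domains mainly recognise A-form shape and the linker is long enough to permit it.

The reasonable conclusion is that TRBP 16–227 binds this siRNA in two principal arrangements, with the domains exchanging positions and jointly spanning most of the duplex in each. The covered stretches can be reported for both models, with neither stretch belonging exclusively to one domain. Coverage here means contact along the helix, so other faces may remain exposed. The fit alone does not establish exchange rates or precise populations, or exclude minor registers, but the fragment strategy is sound.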